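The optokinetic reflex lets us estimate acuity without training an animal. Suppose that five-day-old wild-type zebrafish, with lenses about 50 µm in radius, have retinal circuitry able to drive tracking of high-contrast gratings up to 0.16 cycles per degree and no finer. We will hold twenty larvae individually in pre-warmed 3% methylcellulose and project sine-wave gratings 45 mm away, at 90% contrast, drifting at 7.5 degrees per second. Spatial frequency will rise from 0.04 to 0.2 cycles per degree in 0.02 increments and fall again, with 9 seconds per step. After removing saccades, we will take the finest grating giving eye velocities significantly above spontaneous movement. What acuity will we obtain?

We should obtain about 0.16 cycles per degree, corresponding to one light and dark cycle every 6.25 degrees.

The screen might seem close enough to blur the stripes, but that depends on its distance relative to the focal length of the eye. A fish lens of 50 µm radius has a focal length of roughly 125 µm, so 45 mm is several hundred focal lengths away and effectively at infinity. The image shifts by less than a micrometre from the focal plane, which is negligible when one cycle spans roughly 14 µm of retina.

The stimulus is also well suited to revealing the limit. Contrast is high, and at 0.16 cycles per degree the drift gives a temporal frequency of 1.2 Hz, which larvae readily follow. Each step presents about eleven cycles at that frequency, enough to measure slow-phase velocity, and twenty larvae should allow tracking to be separated from spontaneous movement. Responses will weaken towards 0.16 and fall to the spontaneous level at 0.18 and 0.20 cycles per degree.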